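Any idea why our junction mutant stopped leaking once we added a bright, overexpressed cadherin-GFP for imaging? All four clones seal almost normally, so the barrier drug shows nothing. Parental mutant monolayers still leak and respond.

Most likely the extra cadherin has rescued the junctions, since cadherin-GFP is functional and more adhesion can compensate for a weak junction. That leaves the drug little to fix, so the flat result doesn't count against it. Four clones make an insertion-site effect unlikely.

1. To test for rescue, blot total cadherin and compare leak in dim and bright sorted cells. If sealing tracks expression, knock down the transgene through its GFP sequence and see whether the leak returns.
2. Cloning or selection may instead have favoured tighter cells. Confirm the mutation in the clones, and compare a GFP-only line made the same way.

For imaging, tag the endogenous cadherin or use a membrane marker such as GFP-CAAX. Compare tagged and untagged cells side by side, with and without drug, since partial rescue could still shrink the response. Meanwhile, test the drug on the parental mutant and stain junctions after fixation.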